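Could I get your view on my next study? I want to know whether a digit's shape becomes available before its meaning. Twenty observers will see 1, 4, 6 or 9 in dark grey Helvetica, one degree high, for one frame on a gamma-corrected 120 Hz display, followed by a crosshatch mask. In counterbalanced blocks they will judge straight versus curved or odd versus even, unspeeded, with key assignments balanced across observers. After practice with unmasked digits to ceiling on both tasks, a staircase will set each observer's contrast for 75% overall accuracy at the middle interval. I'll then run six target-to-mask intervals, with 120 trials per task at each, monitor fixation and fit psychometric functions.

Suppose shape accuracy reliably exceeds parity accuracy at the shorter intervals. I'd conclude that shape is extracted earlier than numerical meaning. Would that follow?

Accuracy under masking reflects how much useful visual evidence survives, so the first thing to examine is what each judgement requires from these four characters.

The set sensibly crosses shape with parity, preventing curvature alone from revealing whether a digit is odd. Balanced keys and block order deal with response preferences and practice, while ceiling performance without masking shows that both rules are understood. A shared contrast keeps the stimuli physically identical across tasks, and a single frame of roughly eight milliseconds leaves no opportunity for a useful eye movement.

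What happens, though, when the observer sees nothing? If the crosshatch hides 1 and 4 better than 6 and 9, an apparently empty trial signals "straight" but says nothing about parity. That could produce the shape advantage without earlier processing, and a staircase on overall accuracy would conceal the imbalance. The conclusion therefore does not yet follow.

The smallest check is a present/absent pilot with the same mask at two intermediate intervals, using about 50 trials per digit at each and as many blanks as digit trials. Calculate d′ for each digit and observer. Closely matched values would make this explanation unlikely, although they would not equate the features each task needs. Poorer detection of either shape pair would mean that invisibility itself cues the answer. In that case, adjust individual digit contrasts until detection matches, and keep those settings for both tasks in the main study.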